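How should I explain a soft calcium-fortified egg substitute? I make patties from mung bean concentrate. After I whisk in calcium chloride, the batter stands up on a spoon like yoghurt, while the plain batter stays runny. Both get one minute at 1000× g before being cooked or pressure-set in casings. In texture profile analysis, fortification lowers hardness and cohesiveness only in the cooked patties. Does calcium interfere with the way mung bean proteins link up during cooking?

Your fortified batter stands up on a spoon before it reaches the centrifuge. It may already be a weak gel, able to hold whisked-in air that the runny batter loses. Cooking would merge that air into pockets, whereas pressure would shrink the bubbles. The cooked patty could then crush easily even with an equally good protein network, and texture analysis alone cannot tell the difference.

First, put both raw batters on a rheometer. A ratio of loss to storage modulus, G″/G′, under one is a warning of air retention.

Next comes the decisive comparison. For each kind of finished patty, locate the linear region with a strain sweep and read G′ at 1 rad/s, using a rough plate to stop slipping. Compress matching cores twice for hardness and cohesiveness, the second force area over the first. Then photograph whole cut faces, which reveal pockets that a tiny electron micrograph would miss.

Suspect air if G′ survives fortification while pockets enlarge and both texture values drop. A poorer network is credible if G′ and hardness decline together in patties without visible pockets. Where both increase, you have support for reinforcement.

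If the faces differ, degas the batter while it is still runny, gently remix whatever settled, and only then fold in the calcium. Check that the pockets actually diminish and whether firmness comes back. This remedy has not been validated, and the explanation is borrowed from other pulses, so coarse protein clumping remains possible.

Finally, rule out two side effects. Calcium chloride acidifies batter, so measure the pH and make a calcium-free control to match. Also weigh the liquid left in each casing. If a fraction s of the mass escapes, protein concentration c can reach c/(1 − s), so a tenth lost means up to about 11% more concentrated protein. A later water-holding test would miss that loss.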